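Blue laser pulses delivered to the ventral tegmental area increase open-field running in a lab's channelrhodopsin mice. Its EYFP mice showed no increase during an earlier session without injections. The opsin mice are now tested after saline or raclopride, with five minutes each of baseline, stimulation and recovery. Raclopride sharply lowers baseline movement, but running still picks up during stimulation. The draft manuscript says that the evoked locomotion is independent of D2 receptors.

**1. Does the rise under raclopride justify that sentence?**

No. The rise combines whatever the opsin contributes with any response to light delivery under raclopride. The earlier EYFP session measured the light response only in undrugged mice. If raclopride makes mice move when the laser flashes, even a completely blocked optogenetic effect could look resistant. Baseline and recovery cannot reveal this because the laser is off. For now, the manuscript should say that locomotion rose and that a nonspecific response to light cannot be excluded.

**2. How should the experiment be completed?**

Give opsin and EYFP mice both saline and raclopride, counterbalancing order and allowing washout. Match the three phases, laser power and previous exposure, using fresh cohorts if necessary.

Compute Δ for each session as stimulation minus baseline distance per minute. Do not convert it to a percentage of the suppressed baseline. Look at EYFP mice first, comparing their Δ between injections, because pooling could hide a drug-specific rise.

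Next, find S = mean Δ(opsin) − mean Δ(EYFP) for each injection, with confidence intervals. Test attenuation through S(raclopride) − S(saline), the group × drug × phase interaction, accounting for repeated measurements. Use pilot variability to size the groups for that contrast. Shield the connectors, and consider raclopride sessions without the laser to assess drift.

**3. Suppose both groups speed up under raclopride, and the interval for S is wide and includes zero. What follows?**

D2 dependence remains undecided. Survival requires the opsin mice's increase to reliably exceed that of equally drugged controls, while an imprecise null result cannot prove blockade. A properly controlled drug-free effect still stands.

Flashes might rouse partly sedated mice, but that explanation and the benefit of shielding are untested. Evidence for the artefact covers only one drug, dose and setup, so the lab must rely on its own drugged EYFP mice to gauge it.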